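Biochemists detect the remodelling of a protein complex by isolating one subunit and measuring its companion. When a kinase alters only the few complexes it binds, the rest mask the effect, so the kinase is the better thing to isolate.

Neuroscientists map a visual neuron with flickering bars. Each bar stimulates many inputs at once, blurring their different spatial shapes until they are recorded individually. Both measurements lose a distinctive part within a total.

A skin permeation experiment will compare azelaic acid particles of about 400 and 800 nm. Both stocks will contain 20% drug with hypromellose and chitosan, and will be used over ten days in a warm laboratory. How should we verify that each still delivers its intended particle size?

A mean diameter is another such total. Nanoparticles form the masking crowd, and needles the distinctive few, probably escaping the light-scattering sample. A stock could seem intact, and we would credit nanoparticles with the behaviour of a partly recrystallised mixture.

Needles can grow despite acceptable Z-average, polydispersity and redispersibility, and the finer stock may be at greater risk, especially in warmth. Inspect individual crystals before certifying either. When fresh and on each dosing day, redisperse the stock and photograph a fixed number of undiluted fields at 200× and 500×. Discard it if needles exceed 2 µm. Otherwise, size it by light scattering, diluting with drug-saturated solution filtered at 0.1 µm.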